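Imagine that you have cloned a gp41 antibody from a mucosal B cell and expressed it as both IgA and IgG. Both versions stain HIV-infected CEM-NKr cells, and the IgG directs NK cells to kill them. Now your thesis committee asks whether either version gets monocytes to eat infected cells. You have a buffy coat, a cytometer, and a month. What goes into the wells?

Most of you would reach for the line. But a killer only has to touch its target, while an eater has to surround it. CEM cells outsize monocytes, and you risk two flat curves from two useful antibodies. So choose the smaller primary CD4+ T cell.

Isolate by negative selection, give phytohemagglutinin for 48 hours, and wait three to four days after infection. You need just 10–40% of live cells p24-positive. Coat 30,000 targets with 0.05–1 µg/mL antibody for half an hour at 37°C, then add 90,000 dyed monocytes, bearing CD89 for the IgA. Three hours later, wash, stain surface CD3, fix, permeabilize, and stain p24.

Place your gate using wells without antibody. Count the percentage of monocytes containing p24, and subtract what an irrelevant antibody of that isotype gives. Surface CD3 warns you of attachment.

Is size certainly the explanation? No, and laboratories do not all agree that the line fails. Try both targets together while you work out dose and timing, and find out for yourselves.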